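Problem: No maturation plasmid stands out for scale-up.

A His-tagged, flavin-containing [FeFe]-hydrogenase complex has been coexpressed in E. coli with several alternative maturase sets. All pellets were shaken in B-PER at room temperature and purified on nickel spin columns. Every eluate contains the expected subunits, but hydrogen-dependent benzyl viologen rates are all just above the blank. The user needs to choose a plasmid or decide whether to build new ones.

Every sample passed through B-PER before it was assayed. Detergent extraction can leave a multisubunit hydrogenase with a few percent of its activity even though it still purifies. A good maturation system could therefore look as poor as a bad one, so postpone both ranking and recloning.

Resuspend fresh pellets at 10 mL per litre of culture in nitrogen-saturated nickel binding buffer with 1 mM DTT, 2 mM FMN, lysozyme and DNase I. Disrupt them by sonication at roughly 20% amplitude, cycling 5 seconds on and off below 10 °C until protein release plateaus. Flush with argon throughout. Lacking a glovebox is no reason to return to detergent. Clarify in sealed tubes, purify promptly and rank the plasmids on the new specific activities, checking extracts as well as eluates. Confirm the leader by hydrogen evolution.

How widely this sensitivity applies is unknown, and the additives may contribute to the rescue. To check your complex, lyse halves of one pellet each way with identical additives. Also compare buffers with and without fresh dithionite on compatible resin. Persistently low rates would then justify investigating maturation.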